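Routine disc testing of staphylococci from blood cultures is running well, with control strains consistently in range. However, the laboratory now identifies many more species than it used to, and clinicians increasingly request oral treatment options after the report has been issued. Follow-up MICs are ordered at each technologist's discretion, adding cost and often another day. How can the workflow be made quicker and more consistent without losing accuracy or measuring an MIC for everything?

Put the oral agents on the first disc plates and replace discretion with written MIC rules. Test levofloxacin, co-trimoxazole, tetracycline, linezolid, rifampicin, and clindamycin beside erythromycin, suppressing results until requested so they can be released immediately.

Have the laboratory system select breakpoints by species, especially for methicillin screening, since S. pseudintermedius and S. schleiferi, for example, need oxacillin instead of cefoxitin.

Reserve MICs for agents without a disc method, such as vancomycin and daptomycin, unresolved borderline results, unexpected resistance, endocarditis and treatment failure. If you screen with norfloxacin, add a levofloxacin MIC for S. pettenkoferi when treatment depends on it, since this species' naturally large zones can let resistant isolates pass. Set up predictable MICs alongside the discs to save the extra day, and simply store likely contaminants.

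Review your last three months of requests first to see which discs earn a place, then audit MIC numbers and turnaround after the change.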